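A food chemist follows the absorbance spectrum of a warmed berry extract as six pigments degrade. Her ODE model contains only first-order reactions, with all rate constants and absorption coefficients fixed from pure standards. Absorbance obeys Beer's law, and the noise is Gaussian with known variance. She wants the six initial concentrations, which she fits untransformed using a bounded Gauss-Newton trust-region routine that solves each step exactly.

Question 1. When can exact steps be counterproductive?

With approximate Hessians in poorly identifiable ODE fits, they probably follow curvature errors, so gradient–Newton plane steps usually succeed more often per gradient evaluation. Evidence is mixed, so compare both from identical starts in such cases.

Question 2. Does her Hessian contain such errors?

It does not. Absorbance is linear in the initial concentrations, making the objective quadratic and the Gauss-Newton matrix exact.

Question 3. How should she proceed?

She should keep her solver, minimize the variance-weighted squared residuals with nonnegative concentrations, and inspect the residuals as usual.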